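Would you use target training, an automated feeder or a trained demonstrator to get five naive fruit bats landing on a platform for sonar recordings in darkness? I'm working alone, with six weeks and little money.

I'd use target training, with the platform itself as the target. It's cheap, manageable alone, and gives repeatable approaches for recording. Start with the lights on, around 30 lx. Naive Egyptian fruit bats may fail to learn a landing site in darkness, probably because they learn the layout by sight.

1. In week one, hand-feed banana or mango and pair each piece with a brief sound marker. Leave a copy of the platform in the home cage with food on it.

2. In week two, reward stepping onto the platform, then hops of 20 to 50 cm. Cover it with soft plastic mesh and give them an edge to hang from.

3. In weeks three and four, keep the platform fixed and extend the distance whenever a bat makes eight of ten landings. Once it manages that at full distance two days running, fade to darkness and retrain to the same standard, watching by infrared. Install the microphones now so they become familiar.

4. Record in week five, keeping week six spare.

Give each bat 15 to 20 minutes daily, early in its night and before the main meal, using pea-sized rewards. Weigh daily and stay within your approved limits. If one stalls, go back a step.

An automated feeder is better if you need hundreds of trials or the bats won't tolerate you, but building one could take weeks. A demonstrator is only worthwhile if you already have one, though your quickest learner can help a shy bat.

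Check the species first, since Rousettus clicks and Carollia and Artibeus call, but most other Old World fruit bats don't use sonar.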